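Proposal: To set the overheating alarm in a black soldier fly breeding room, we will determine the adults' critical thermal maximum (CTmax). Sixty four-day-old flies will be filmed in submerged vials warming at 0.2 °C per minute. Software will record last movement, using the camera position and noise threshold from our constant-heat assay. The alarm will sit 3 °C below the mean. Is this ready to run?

Review: Your endpoint is the last signal to clear a cutoff chosen under other conditions. Such a rule stops too soon when real signals are weak, and too late if noise clears the cutoff even once. The balance need not survive a change of procedure.

In a warming bath, bubbles or flicker after coma probably count for more than overlooked twitches. A false detection ten minutes late would add 2 °C at your ramp rate, and if that were typical, two thirds of your alarm margin would be gone.

A threshold borrowed from constant heat can therefore inflate CTmax, even if it scores static knockdown much too early. The evidence is from a single rig and supplies no general correction, so the ramp needs its own validation. Before starting, take dead flies through the full programme and estimate noise from them. Then inspect any endpoint lying well beyond the collapse in activity, and hand-score a subset. Set the alarm only once you know the sign and size of the automated minus manual difference.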